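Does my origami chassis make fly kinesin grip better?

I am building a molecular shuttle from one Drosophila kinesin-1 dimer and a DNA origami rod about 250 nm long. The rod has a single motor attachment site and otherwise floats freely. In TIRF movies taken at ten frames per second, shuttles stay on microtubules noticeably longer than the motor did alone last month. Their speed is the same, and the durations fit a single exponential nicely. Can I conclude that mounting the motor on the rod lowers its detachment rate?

You cannot conclude that yet. A visible run ends when the motor escapes from the microtubule, which may take more than one detachment. Your rod adds negligible drag, but it diffuses much more slowly than a bare motor and so gives the motor longer to rebind. Diffusing a distance x takes about x²/(2D), where D is the diffusion coefficient. For tens of nanometers, that is around a millisecond or less, so your camera would show consecutive runs as one.

Here is how to investigate it.

1. Allow for long runs. Kinesin-1 with a few kilobases of free DNA may run about half again as long, but the evidence is thin and origami may differ. Choose movie lengths, illumination and microtubule lengths that capture the tail even if the mean doubles.

2. Label the motor and rod in different colors, and score colocalized runs separately from motor-only runs in the same chamber. This matters most, because many motors may lack a rod, and pooling would dilute the difference. It also gives you a better control than last month's data.

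3. Fit both groups with the same minimum duration. Resample the runs in each group, refit, and repeat to get a confidence interval for R = τ_cargo/τ_bare.

4. Interpret R with τ_cargo = τ_bare/(1 − p), where p is the probability that the rod turns an escape into an unseen rebinding. This assumes brief gaps and an unchanged intrinsic detachment rate. A p of one third gives R = 1.5 with no improvement in grip. Merged runs remain exponential, so your good fit cannot decide the matter.

5. Confirm that speeds match within the chamber and that rods alone do not stick to microtubules. Then try a much smaller rod or higher salt, which should shrink R if rebinding is responsible.

Do not count on the same gain if the shuttle later pulls against an anchor. Recoil would then turn detachments into backward slips.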